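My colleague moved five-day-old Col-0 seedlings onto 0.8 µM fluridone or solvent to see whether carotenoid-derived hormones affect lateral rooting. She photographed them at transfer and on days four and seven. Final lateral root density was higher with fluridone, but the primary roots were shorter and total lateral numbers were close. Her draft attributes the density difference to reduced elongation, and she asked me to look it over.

These seedlings already had five days of root when they met the inhibitor. That older stretch responds to fluridone by producing more laterals, probably following a short-lived rise in auxin, whereas the stretch formed on the drug produces far fewer. Similar totals can therefore hide two real effects, and they do not justify her conclusion. Rescoring only the new growth would reveal just the suppression.

I recommended that she use each root's starting length to locate its approximate former tip position in the day-four photograph. She should tabulate emerged laterals and segment length above and below that point, each against the equivalent solvent segment. If the upper count is higher, shortening cannot explain it. For overall density, she should divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral.

Day seven deserves the same split, reported separately, because by then carotenoid deficiency overlies the early response. In the repeat, tip marks and daily photographs will establish her own timing, and staging primordia will distinguish extra initiation from quicker emergence.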